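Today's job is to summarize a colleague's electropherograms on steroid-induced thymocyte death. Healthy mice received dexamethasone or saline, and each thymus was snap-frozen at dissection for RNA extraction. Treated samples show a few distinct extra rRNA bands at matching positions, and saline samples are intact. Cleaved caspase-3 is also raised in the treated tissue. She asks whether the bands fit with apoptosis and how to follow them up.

Does the neatness of these bands need another explanation? In a drug-treated cell line I would check for Mycoplasma first, since an infected stock can give reproducible bands where clean cells give a smear. But this RNA came straight from animal tissue that never spent time in culture, so that concern does not apply.

Apoptosis can generate discrete rRNA fragments, and the caspase result agrees. I will report the pattern as consistent with apoptotic cleavage, quantify it against the saline group, and suggest northern blots with 28S probes to place the cuts.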